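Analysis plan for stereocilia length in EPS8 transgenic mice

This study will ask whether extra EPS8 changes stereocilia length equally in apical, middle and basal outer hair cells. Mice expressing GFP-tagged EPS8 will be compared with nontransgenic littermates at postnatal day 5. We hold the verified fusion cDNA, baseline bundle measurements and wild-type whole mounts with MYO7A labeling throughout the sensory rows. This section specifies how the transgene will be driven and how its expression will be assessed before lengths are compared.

The customary design uses the standard Myo7a promoter on the strength of such labeling, but the antibody pools isoforms and the promoter reports only the canonical transcript. Expression would be strong in inner hair cells, weak in apical outer hair cells and essentially missing at the base, where outer hair cells apparently use another start site. A gradient in transgene dose could then pass for a regional difference in response.

We will instead drive the fusion from CAG, with an intervening floxed stop removed by Atoh1-Cre. Myo15-Cre, which starts around day 4, would leave too little time. Littermate controls will also carry Cre.

Because uniform expression from this replacement is not established, day 5 cochleae will be imaged under constant settings in six categories, comprising inner and outer hair cells in each of three turns. For each category, we will report positive cells divided by total cells, and GFP intensity divided by MYO6 intensity. Length effects will be compared across turns only if outer hair cell expression is similar. Inner hair cell brightness will not count toward that requirement.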